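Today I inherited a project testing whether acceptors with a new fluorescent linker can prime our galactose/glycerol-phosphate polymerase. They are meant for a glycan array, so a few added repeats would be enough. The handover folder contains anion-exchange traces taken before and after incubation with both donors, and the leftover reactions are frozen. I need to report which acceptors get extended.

I cannot reject an acceptor from these traces. Galactose brings a short chain off sooner and glycerol-phosphate holds it longer, so even five repeats may leave its peak nearly unmoved.

I will run the leftovers on 25% PAGE, scan for fluorescence, and stain with Alcian blue and silver. Each acceptor needs its own unreacted, single-transfer and known short-product lanes, because this linker's behavior is untested. A tagged ladder or smear distinct from the first two will count as extension. The column is for single additions and long chains.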